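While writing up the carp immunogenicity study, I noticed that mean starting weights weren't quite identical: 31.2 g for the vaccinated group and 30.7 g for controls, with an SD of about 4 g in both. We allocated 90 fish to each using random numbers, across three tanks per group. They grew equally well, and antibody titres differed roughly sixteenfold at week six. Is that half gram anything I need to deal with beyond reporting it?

No, reporting it is all you need to do. Half a gram is about 1.6% of body weight and an eighth of a standard deviation. With 90 fish per group, the standard error of the difference is about 0.6 g, so this is just the sort of gap that random allocation produces. It couldn't plausibly explain a sixteenfold difference in titre.

I wouldn't add a baseline significance test, since randomisation means that any starting difference arose by chance, and there's no need to adjust for weight unless your analysis plan said you would.

You could write: "Fish were allocated using random numbers to vaccinated and control groups (90 fish in three tanks per group). Mean initial weights were 31.2 g and 30.7 g, respectively (SD approximately 4 g in both), and subsequent growth was similar." Just substitute the exact SDs.

A reviewer is more likely to ask whether the titre analysis allows for fish sharing tanks. If it doesn't already, analyse log titres with tank as a random effect, or compare the three tank means per group, and report the fold difference with its 95% confidence interval.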